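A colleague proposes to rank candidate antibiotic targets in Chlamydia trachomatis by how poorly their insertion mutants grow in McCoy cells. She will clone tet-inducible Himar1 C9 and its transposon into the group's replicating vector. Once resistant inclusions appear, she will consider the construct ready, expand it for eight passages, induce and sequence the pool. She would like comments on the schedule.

Calling the construct ready at the first resistant inclusions would mistake transformation for lasting growth. C9 transformants of at least one C. trachomatis strain die out under selection by around the fourth to sixth passage, so she could have no pool to rank. Withholding inducer does not prevent this, nor does adding a riboswitch.

Changing the allele does, since E137K transformants survive and deliver insertions. She should rebuild with E137K under tet promoter and riboswitch A control, then scale up once backbone-selected lines match an empty-vector control for eight passages and induction increases distinct insertions.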